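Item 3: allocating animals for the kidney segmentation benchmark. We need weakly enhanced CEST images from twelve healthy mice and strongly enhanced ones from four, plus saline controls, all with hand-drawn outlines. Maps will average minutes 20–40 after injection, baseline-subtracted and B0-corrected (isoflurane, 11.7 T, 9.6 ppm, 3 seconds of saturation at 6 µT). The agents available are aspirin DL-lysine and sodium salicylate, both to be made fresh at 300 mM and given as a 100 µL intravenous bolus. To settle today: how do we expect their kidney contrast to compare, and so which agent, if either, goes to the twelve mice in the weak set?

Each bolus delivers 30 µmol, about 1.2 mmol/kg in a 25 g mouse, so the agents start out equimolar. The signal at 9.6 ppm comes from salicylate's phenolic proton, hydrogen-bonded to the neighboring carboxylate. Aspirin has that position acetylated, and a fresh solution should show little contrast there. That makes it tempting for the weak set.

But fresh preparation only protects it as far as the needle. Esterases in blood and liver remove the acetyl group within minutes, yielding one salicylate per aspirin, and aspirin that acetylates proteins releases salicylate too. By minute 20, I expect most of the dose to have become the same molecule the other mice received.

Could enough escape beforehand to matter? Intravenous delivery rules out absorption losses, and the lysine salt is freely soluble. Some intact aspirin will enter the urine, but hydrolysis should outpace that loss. That tells me both groups will end up with similar total amounts of salicylate. Will their kidneys look alike, though? On paper I would guess so, and no further argument from the protocol would correct that guess. It took an experiment to show that aspirin DL-lysine can enhance mouse kidneys much more strongly than equimolar sodium salicylate, by something like threefold.

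That figure is purely empirical, and the evidence behind it is thin. Weaker albumin binding before hydrolysis may help aspirin reach the tissue, but this remains only a possibility. For the benchmark we need a clear separation more than an exact ratio, and a few of the planned scans can show whether we have one.

I would give sodium salicylate to the twelve in the weak set and aspirin DL-lysine to the four, expecting aspirin to be clearly brighter. Both stay at 300 mM in 100 µL. I would schedule two animals from each group first and check that their maps separate from each other and from saline before we inject and outline the rest.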